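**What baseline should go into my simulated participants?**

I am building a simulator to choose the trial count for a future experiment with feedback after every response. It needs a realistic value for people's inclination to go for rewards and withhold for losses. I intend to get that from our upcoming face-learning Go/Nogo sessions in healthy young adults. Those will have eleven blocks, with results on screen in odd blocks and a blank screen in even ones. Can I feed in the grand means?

**Best answer**

Take your baseline from the odd blocks. In healthy young adults doing the face version, that inclination (Pavlovian bias) comes out about 40% bigger in the interleaved blocks lacking feedback, although people get slightly more answers right there. With nearly half your trials in such blocks, grand means would exceed the feedback value by roughly a fifth. Your simulator could then recommend too few trials.

Start with each person's accuracy in each condition and block. Write GW for go-to-win, GA for go-to-avoid, NW for nogo-to-win and NA for nogo-to-avoid. Bias is (GW − GA) + (NA − NW).

Graph all four by block type. The blank-screen blocks bring lower GA, higher NA, slightly higher NW and almost unchanged GW. Quite different performance can yield the same score, so give the simulator the components.

To test the difference, use a mixed model with participant random effects: accuracy ~ action × valence × block type × centered block number. Set nogo, avoid and no-feedback to +0.5 and the other levels to −0.5. More bias without feedback gives a positive action × valence × block type coefficient.

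That only corrects for linear change, whereas block 1 holds the initial guessing. Leave it out and contrast blocks 4, 6, 8 and 10 with the average of the blocks immediately around each. Run this on percentages and on log[(correct + 0.5)/(errors + 0.5)].

A gap on both scales means separate reporting, with no causal claim. A gap on one means separate reporting with a note that it depends on scale. An inconclusive interval also means staying separate. If the gap is gone and the interval is tight, start by trying an early-learning model with the later blocks pooled.

**Comment:** So will the odd blocks definitely give me the right number for the new experiment?

**Reply:** No. They are the closer match, but blocks surrounded by blank-screen stretches need not behave exactly like continuous feedback. Center the simulation on them, run it across their confidence interval, and choose a trial count that suffices at the low end.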